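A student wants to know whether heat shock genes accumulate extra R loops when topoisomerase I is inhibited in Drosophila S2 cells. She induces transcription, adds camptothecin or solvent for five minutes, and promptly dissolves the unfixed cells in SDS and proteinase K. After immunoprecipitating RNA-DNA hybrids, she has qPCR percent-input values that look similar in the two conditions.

Question 1. How do these values arise?

They reflect hybrids that formed in cells and then survived extraction. Camptothecin holds topoisomerase I on a cleaved strand, and SDS makes that break irreversible. Nearby hybrids are thought to unwind as a result. Because solvent controls carry few such breaks, a real increase can look flat.

Question 2. What should she change?

She should let the enzyme rejoin the DNA before adding detergent. After the pulse, she should remove the drug, wash gently with PBS, and keep the cells in fresh medium at their normal culture temperature. She should pellet and lyse every sample after about 15 drug-free minutes in total. A spike-in or RNase H control cannot substitute for this wait.

Question 3. Can she trust that interval in flies?

She must test it, since support comes from selected human loci. She should look for greater induction after recovery than after direct lysis. Seeing the same gain by chromatin immunoprecipitation of inactive RNase H1, in cells fixed as the pulse ends, would show that it predates recovery.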